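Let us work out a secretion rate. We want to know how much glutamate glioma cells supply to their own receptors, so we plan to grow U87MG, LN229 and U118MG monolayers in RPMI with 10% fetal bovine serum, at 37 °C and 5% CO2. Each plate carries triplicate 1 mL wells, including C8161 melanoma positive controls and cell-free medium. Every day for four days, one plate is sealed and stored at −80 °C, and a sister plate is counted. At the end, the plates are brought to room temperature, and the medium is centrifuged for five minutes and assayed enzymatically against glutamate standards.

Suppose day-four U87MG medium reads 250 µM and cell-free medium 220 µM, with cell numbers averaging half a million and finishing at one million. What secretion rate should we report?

The plates are frozen with the medium still on the cells. Thawing without cryoprotectant ruptures the monolayer, and centrifugation removes debris while leaving the released glutamate in our sample.

Is that enough to matter? Our excess is 30 µM in 1 mL, or 30 nmol, which would naively give 15 nmol per million cells per day. Taking roughly 2 pL per cell and 10–20 mM intracellular glutamate, we estimate that the final million cells hold 20–40 nmol. That could account for the entire difference. We might also wonder about death during culture, but even 10% lysis would contribute only about 2–4 nmol, whereas freezing breaks nearly every cell. The cell-free wells cannot correct for this, and the melanoma control suffers the same artefact.

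We therefore cannot report a secretion rate. We should repeat the experiment, collecting medium from living monolayers, spinning out detached cells and freezing only the supernatant. With a 220 µM background, low-glutamate medium and dialysed serum would also help us resolve net release.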